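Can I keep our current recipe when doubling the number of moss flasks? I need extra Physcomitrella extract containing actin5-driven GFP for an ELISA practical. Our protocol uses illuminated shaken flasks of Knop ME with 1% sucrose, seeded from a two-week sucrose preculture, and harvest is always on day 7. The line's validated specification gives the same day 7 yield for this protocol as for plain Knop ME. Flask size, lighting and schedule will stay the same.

Yes, you can keep it. The recipe would deserve a second look if you were planning long cultures. An actin5 moss line growing in the light on 1% sucrose can look entirely normal a week into a run and have no detectable product in its tissue by the second or third week. People get into trouble when they use that early sample to predict a later harvest.

You are making no such prediction. Day 7 is your actual harvest, and your specification says that this line, prepared this way, gives the same yield in either medium on that day. A loss that might develop afterwards cannot affect tissue you have already collected. Taking out the sucrose would recover no product, and another comparison of media would only repeat what you know.

Prepare enough of the usual preculture to seed every flask at the normal density, and see that the added shaker positions get the same light. Then make twice the volume of your existing medium and harvest on day 7.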